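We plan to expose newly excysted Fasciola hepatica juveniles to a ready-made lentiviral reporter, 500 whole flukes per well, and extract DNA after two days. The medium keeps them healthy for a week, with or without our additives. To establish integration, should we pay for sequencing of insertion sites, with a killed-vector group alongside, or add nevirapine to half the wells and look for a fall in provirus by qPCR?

Most people would worry first about dying flukes, but two days is well within what your medium supports.

My concern is that the second option needs a compound in the bath to work inside a whole animal. An animal can keep a chemical out or pump it away, and then a perfectly real process continues as though nothing had been added. If your flukes do this with nevirapine, treated wells will match untreated ones, and you will dismiss successful transduction as contamination.

In intact Schistosoma mansoni schistosomula, antiretrovirals can leave the provirus signal undiminished although sequencing supports integration. That includes nevirapine, which needs no metabolic activation. Poor delivery is only a proposed explanation, and for Fasciola the whole problem is a suspicion, but I wouldn't stake the project on the drug.

Take the first option. Treat the vector with DNase, and hold a matched dose at 65°C for two hours. At 24–48 hours, early and late vector cDNA should be near background in flukes given the heated dose, and clearly higher with active vector. Then sequence vector–genome junctions, requiring the vector end and at least 30 uniquely mapped fluke bases. Count separately those in which the terminal CA of the long terminal repeat directly meets host DNA. A few nevirapine wells would show whether Fasciola is sensitive, but let the heated control and the junctions decide whether it is transduced.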